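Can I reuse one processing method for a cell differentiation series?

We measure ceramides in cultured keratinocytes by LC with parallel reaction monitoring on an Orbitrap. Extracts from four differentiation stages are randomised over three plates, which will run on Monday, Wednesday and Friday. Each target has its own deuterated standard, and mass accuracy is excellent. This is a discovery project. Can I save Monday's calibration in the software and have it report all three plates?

Give Wednesday and Friday their own full calibration series too. High resolution improves selectivity, but it does not establish that a ceramide's response relative to its labelled partner stays constant between days. That ratio can shift despite co-elution. If Friday's slope were 1.25 times Monday's, identical extracts would appear about 25% richer on Friday. Randomisation spreads this error across stages, where it can still obscure real changes.

Prepare calibrators in analyte-free matrix and fit each day's area ratios as R = a + bC, weighting by the inverse of concentration C. Require an r² over 0.99, with six standards or more back-calculating within 25%. Have the software report (R − a)/b from the qualifying curve nearest each injection on that instrument.

Include about six aliquots of pooled extract per plate. Graph their results and the slopes across the week, then compare their coefficient of variation using Monday's curve and using local curves. Local results should be within 25% and free of trends or jumps. Your ceramides may prove stable, but only this check will tell you.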